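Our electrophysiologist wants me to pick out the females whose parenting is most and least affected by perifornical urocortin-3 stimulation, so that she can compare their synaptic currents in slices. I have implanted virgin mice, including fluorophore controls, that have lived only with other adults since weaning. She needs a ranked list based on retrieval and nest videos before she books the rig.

I will build the ranking from an ON, OFF, ON series that starts with each mouse's first sight of pups. A preliminary baseline could teach parenting that stimulation no longer overrides, filling her "least affected" group with mice I had accidentally trained.

Controls will get identical light and five-minute tests on the same three days. I expect the groups to part mainly on day three, which I will assess with the group-by-session interaction.

For both fraction retrieved and fraction of time in the nest with pups, I will take d = OFF − second ON, subtract the controls' mean d, and divide by the pooled within-group standard deviation of d. Averaging those two values puts the most suppressed mice on top.

This index is unvalidated, and the order evidence is modest. Before she cuts slices, I want improving controls, wider score variation in stimulated mice, and agreement with latency changes. I must also look for carryover during OFF and for explanations in movement, expression or fibre placement. Otherwise, her extremes may be noise.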